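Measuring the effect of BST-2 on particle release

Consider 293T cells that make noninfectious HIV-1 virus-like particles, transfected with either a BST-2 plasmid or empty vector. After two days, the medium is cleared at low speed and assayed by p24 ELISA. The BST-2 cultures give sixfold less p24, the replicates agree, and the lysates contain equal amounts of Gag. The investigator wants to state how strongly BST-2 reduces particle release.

Treat sixfold as a probable lower bound. BST-2 tethers particles but need not retain free p24, which the ELISA also detects. Most antigen in the restricted medium may therefore be non-pelletable, and a sixfold difference can conceal a particle effect of roughly 20–40-fold.

Save some of each supernatant, then spin equal volumes at 23,000 g for three hours. Confirm that pellet and remaining supernatant add up to the input, and report vector pellet p24 divided by BST-2 pellet p24, accounting for cellular Gag. Findings differ among laboratories, so check the gap in your own cells.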